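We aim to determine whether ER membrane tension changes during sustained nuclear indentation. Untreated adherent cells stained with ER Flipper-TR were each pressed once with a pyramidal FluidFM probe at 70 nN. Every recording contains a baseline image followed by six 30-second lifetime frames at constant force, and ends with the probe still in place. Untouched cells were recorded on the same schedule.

Analyze these recordings as ordinary loading time courses. Subtract each cell's baseline ER lifetime from its hold values, estimate its slope across the hold, and compare slopes with those of untouched cells, treating each cell as one replicate.

Pyramids complicate interpretation when images follow withdrawal from a deep indentation, which appears to stress membranes anew and lengthen lifetime. Here, acquisition finished before any retraction, so that event cannot affect the data. Report the drift-adjusted slope and its confidence interval, reading an upward trend as consistent with increasing tension under this probe.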